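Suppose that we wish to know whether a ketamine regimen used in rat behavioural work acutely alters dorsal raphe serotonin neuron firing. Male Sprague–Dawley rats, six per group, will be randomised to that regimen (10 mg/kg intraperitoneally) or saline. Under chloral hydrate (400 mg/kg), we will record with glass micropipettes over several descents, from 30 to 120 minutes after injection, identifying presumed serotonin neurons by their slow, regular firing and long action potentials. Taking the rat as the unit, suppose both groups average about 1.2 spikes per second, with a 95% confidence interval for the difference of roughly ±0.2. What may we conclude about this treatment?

Your interval is informative: against a mean of 1.2 spikes per second, it argues against changes larger than about 17% in either direction. The issue is which neurons and conditions that bound covers.

The identification criteria rely on serotonin neurons being slow, regular and spontaneously active, as they typically are in anaesthetised rats like yours. If ketamine silenced some or made them fire irregularly, they could drop out of your sample. To conceal a substantial effect, though, it would have to remove a sizeable subset while leaving the remainder at a normal rate. That is less likely than a graded shift, which you would detect, and your counts of cells per descent offer a check.

The preparation also relies on a drug's route of action surviving anaesthesia. Chloral hydrate leaves raphe pacemaking and autoreceptor inhibition working, but dampens cortical input, and its metabolite trichloroethanol has some inhibitory action at NMDA receptors. It could therefore blunt an effect that depends on waking cortical activity. This limits extrapolation to behaving rats, although it does not bias your comparison between equally anaesthetised groups.

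One might also worry that 10 mg/kg is too low. A higher dose could act differently, but you are asking about this particular behavioural regimen, so it is the right dose to test.

You may conclude that 10 mg/kg intraperitoneal ketamine produces no substantial change in the mean firing rate of spontaneously active, presumed dorsal raphe serotonin neurons in chloral hydrate-anaesthetised male rats, averaged over 30 to 120 minutes after injection. Any difference is likely to lie within about 0.2 spikes per second. Keep the anaesthetic and time window in that statement, since you have not measured the first half hour, awake firing or serotonin release.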